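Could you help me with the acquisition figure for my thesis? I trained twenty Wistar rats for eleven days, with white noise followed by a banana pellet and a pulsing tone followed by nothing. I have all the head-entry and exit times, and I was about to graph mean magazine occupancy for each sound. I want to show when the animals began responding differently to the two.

A rat can reveal learning through visit frequency, occupancy or arrival speed, and may switch as training proceeds. Occupancy alone could therefore date learning too late.

For every trial, tabulate entries, percent occupancy and sound duration minus entry latency, entering zeros for no activity. Working one rat at a time, z-score these over both sounds and all days, and take the first principal component, making approach positive. Graph its daily means by sound alongside all three measures. This scoring is only lightly tested, so confirm each rat's apparent onset in its raw plots.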